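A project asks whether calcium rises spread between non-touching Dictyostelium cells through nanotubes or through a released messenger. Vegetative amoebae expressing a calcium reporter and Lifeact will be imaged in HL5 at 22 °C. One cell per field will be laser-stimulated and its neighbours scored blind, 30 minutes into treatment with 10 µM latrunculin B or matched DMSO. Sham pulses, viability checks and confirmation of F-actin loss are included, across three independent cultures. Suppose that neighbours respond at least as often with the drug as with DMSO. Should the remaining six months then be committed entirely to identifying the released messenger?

The reporter registers a calcium rise in a neighbour, and the drug comparison shows whether that rise needs F-actin. Reaching a released messenger takes further steps: the response must come from the stimulated cell, latrunculin must remove the actin, and removing the actin must remove the connections.

The first two steps are reasonably covered. Sham pulses and blind scoring address spontaneous rises and scoring bias, viability checks guard against signals from dying cells, and confirmed F-actin loss excludes an ineffective dose. Three cultures make a peculiar batch an unlikely explanation.

The third step has no measurement behind it. A nanotube is a tube of membrane, whereas Lifeact reports only the filaments inside it. Actin may be needed to build such a tube without being needed to keep it open for thirty minutes. Moreover, cells rounding up in latrunculin can leave thin strands attached where they previously made contact, and a weakened cortex makes membrane tethers easier to draw out. Connections could therefore persist or even multiply while vanishing from the Lifeact image. An equal or higher response rate under the drug is then compatible with either route, and cells scored as non-touching might still be joined.

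The missing observation is whether responding pairs are linked by membrane. A bright plasma membrane label, imaged live through the depth of the cells because fixation can break fine tubes, would supply it in perhaps a week or two. Visible tubes in the DMSO arm would show that the imaging is sensitive enough.

The six months should not be committed on the drug result alone. The stimulation should first be repeated in both arms with the membrane label, scoring connected and unconnected neighbours at similar distances. If neighbours without a tube respond well above the sham rate, the remaining time can go to the messenger. If responses follow surviving tubes, the work should stay with nanotubes. If no tubes can be resolved in either arm, a messenger is the better working hypothesis, but the search should begin only as a short pilot.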